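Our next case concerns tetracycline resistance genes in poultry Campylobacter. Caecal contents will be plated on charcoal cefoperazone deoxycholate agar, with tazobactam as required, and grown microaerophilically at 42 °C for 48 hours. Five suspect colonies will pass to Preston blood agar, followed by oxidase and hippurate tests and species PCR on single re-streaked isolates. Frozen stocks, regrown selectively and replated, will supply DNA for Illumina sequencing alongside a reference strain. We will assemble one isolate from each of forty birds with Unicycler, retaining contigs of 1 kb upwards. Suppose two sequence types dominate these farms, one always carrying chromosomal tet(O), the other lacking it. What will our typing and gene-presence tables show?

Let's follow one bird's isolate from the caecum to the table. The starting material holds abundant other bacteria and possibly both sequence types, so we should ask whether a mixture could reach the sequencer. Cefoperazone, the atmosphere and 42 °C suppress most competitors, while tazobactam deals with ESBL producers that would otherwise break through. A second Campylobacter strain is harder to exclude, because colonies spread and species PCR cannot distinguish two strains of one species.

To give us a false tet(O) call, though, that strain would have to survive colony picking and single-colony re-streaking, then contribute enough DNA for its gene to assemble. That might happen in an occasional isolate, and a substantial mixture would tend to show as ambiguous typing alleles or a fragmented, oversized assembly. It is very unlikely to blur the pattern across forty birds.

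Could we lose the gene instead? None of these media contains tetracycline, but a chromosomal copy should be stable over a few passages without selection. At about 1.9 kb, tet(O) also exceeds our 1 kb cut-off even if flanking repeats leave it on its own contig. With ordinary Illumina coverage we should recover it, although a short contig might not prove its chromosomal location.

So we expect the typing table to be dominated by the two sequence types, perhaps with a few minor ones. The gene table should show tet(O) in essentially every isolate of the carrier type and in none of the other. Because we sequence one isolate per bird, each row describes that isolate, and a bird with a negative row could still harbour the carrier type as well.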